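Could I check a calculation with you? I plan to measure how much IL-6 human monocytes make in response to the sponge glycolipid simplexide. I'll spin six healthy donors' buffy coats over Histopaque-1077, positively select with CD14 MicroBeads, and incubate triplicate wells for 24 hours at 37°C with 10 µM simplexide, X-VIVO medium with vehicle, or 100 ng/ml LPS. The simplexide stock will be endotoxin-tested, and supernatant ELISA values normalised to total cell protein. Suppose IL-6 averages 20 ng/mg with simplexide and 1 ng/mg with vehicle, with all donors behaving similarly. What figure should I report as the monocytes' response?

It helps to follow the monocyte through your protocol. It waits in the buffy coat, is spun over Histopaque, picks up CD14 beads and settles onto warm plastic. That handling can mildly activate it, but the vehicle cells make the same journey, and their low IL-6 argues against much background stimulation. Over the next 24 hours it secretes IL-6, which accumulates in the medium, so an early burst still counts. A day is also too short for it to become a mature macrophage.

I did wonder about its neighbours, since monocytes carry CD1d and could present a glycolipid to invariant natural killer T cells that slipped through the column. However, those typically make up roughly 0.01–0.1% of blood T cells. With a few percent T-cell carryover, you would have at most a handful per 100,000 monocytes. They could not plausibly supply that much IL-6 themselves. They might amplify the monocytes' output, but their frequency varies widely between people, so a response that depended on so few cells would be unlikely to look similar in six donors.

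The monocyte would also respond keenly to stray endotoxin, which your stock test covers. At harvest, it needs the usual rinse before lysis so that albumin from the X-VIVO isn't counted as cell protein. Differences in adhesion or survival could shift that denominator somewhat, but explaining your result would require treated wells to yield about 95% less protein, which would be obvious in the assay.

I would report a 20-fold increase in IL-6 over vehicle after 24 hours with 10 µM simplexide: 20 versus 1 ng/mg cell protein, a net increase of 19 ng/mg. Give the spread across the six donors, with LPS alongside as the positive control. It is reasonable to describe this as the monocytes' response.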